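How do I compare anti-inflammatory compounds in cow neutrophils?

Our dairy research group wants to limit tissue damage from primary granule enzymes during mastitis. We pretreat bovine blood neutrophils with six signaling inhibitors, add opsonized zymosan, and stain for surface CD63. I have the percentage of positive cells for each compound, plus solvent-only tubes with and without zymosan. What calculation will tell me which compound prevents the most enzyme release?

Base the ranking on myeloperoxidase (MPO) released into the medium, and run every compound both with and without zymosan.

CD63 reaches the surface on other vesicles as well as primary granules. A compound can stop MPO release yet leave around half as many positive cells, while another acting elsewhere suppresses both together. Interfering with kinases can also depress resting CD63, and a solvent-only baseline credits that drop as inhibition.

1. Try your zymosan dose in a pilot. MPO may increase just twofold, so let the scatter determine replication.
2. Prepare resting and stimulated tubes for each compound and the solvent, keeping cell counts and timing equal.
3. Afterward, chill and centrifuge them. Store supernatants at −80°C with protease inhibitors.
4. Use an ELISA that recognizes bovine MPO. Try 1:30 to 1:50 dilutions and adjust to fit the standard curve.
5. Stain the unpermeabilized pellets for viability, a neutrophil marker and CD63, recording intensity and percent positive. Reject toxic treatments, since dead cells spill MPO.
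6. For each experiment and readout, calculate percent inhibition as 100 × [1 − (compound with zymosan − compound alone) / (solvent with zymosan − solvent alone)].
7. Order the compounds by average MPO inhibition over at least three independent experiments. List CD63 alongside, and call differences within noise ties.

Also report each compound's resting CD63 relative to solvent and its fold increase upon stimulation. Where baselines move, stain permeabilized cells to see whether total CD63 has fallen. Because zymosan is a particle, check whether the compounds prevent its uptake.

The support for this comes from limited work in mouse cells, and short drug exposures may move baselines less than gene deletions do. Your paired measurements will show what holds in cattle, so don't apply a fixed correction to the old data. Where the readouts conflict, trust cargo, ideally confirmed with elastase.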